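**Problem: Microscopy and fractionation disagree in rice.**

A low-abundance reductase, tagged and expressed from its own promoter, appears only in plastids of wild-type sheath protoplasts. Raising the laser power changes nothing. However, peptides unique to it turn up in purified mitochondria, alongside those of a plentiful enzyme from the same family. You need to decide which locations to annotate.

**Remedy:** Do not dismiss the peptides as contamination yet. An abundant, redundant paralog can keep one location of a scarce protein from showing, even under stronger illumination. Obtain a verified knockout of the plentiful relative, and image the same native-promoter construct in knockout and wild-type protoplasts with a mitochondrial marker and identical settings. Add a strong-promoter version in wild type. Signal in both tests supports mitochondrial targeting, while signal from overexpression alone may be an artifact. Annotate each location with its conditions. Evidence for this effect is thin, so check that restoring the paralog reverses it.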